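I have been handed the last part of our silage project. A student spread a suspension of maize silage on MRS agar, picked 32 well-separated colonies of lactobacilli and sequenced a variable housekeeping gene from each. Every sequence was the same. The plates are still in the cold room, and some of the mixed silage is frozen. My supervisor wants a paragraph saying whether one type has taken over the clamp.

My first thought is to cap other types at 1 − 0.05^(1/32), or about 9%, with 95% confidence. But that describes only colonies someone could pick. With gut Campylobacter, dozens of matching picks can all belong to a minority type while another abundant type grows on the same plate. I don't know whether lactobacilli behave likewise, and further picks would share any bias, so I need a different view.

I will harvest everything from the plates, including merged growth, and extract DNA from that sweep and from bead-beaten frozen silage. I will amplify our marker from both in triplicate, with blanks, and sequence deeply. After inferring exact variants and removing artefacts, I will subsample to equal depth.

The silage reads will estimate abundance, allowing for PCR bias, and the sweep will show what grew. For any unpicked type at frequency p, a tiny (1 − p)^32 will tell me that chance is a poor explanation.

For now, my paragraph can say only that one type was detected among 32 colonies and that other abundant types remain possible.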